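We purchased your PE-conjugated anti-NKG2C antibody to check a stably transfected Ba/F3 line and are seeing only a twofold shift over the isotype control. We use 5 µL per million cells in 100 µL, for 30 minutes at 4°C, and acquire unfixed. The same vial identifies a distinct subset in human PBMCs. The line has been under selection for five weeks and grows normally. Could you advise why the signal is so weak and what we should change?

The likeliest cause is too little NKG2C reaching the cell surface. It needs both CD94 and the adaptor DAP12 for efficient expression, and Ba/F3 cells shouldn't be relied on to supply either. Your PBMC result shows that the antibody works, and your staining conditions are appropriate.

If you introduced NKG2C alone, add human CD94 and DAP12, then sort the bright cells. A transient cotransfection, stained for CD94 and NKG2C after 24 to 48 hours, is a quick test.

If all three are already present, selection may have retained low expressers, since drug resistance doesn't guarantee expression. Check the transcripts by RT-qPCR, then sort or subclone, or retransfect if one is missing.

Please include a viability dye and use identically stained parental Ba/F3 cells as your negative control.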